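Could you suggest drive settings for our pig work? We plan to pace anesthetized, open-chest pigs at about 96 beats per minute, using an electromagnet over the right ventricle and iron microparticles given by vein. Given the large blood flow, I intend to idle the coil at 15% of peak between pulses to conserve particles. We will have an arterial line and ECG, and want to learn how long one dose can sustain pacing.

Start with no idle current. Collect the particles under a steady field, then give square pulses of about 60 ms, which work in open-chest pigs at your rate. Make sure the current returns to zero, and use a low-coercivity core.

Conserving particles can cost you the beats. In rats at 5 Hz, idling at a quarter of the pulse size, or allowing only 40 ms between pulses, all but stops capture with enough particles still present. Whether 15% does so in pigs is unknown, so check it.

Count synchronized arterial beats with your waveform, since the ECG will be distorted. Then move to the pulses from zero on the same dose. If capture improves, discard the idle current. If neither paces, review loading, magnet placement and field. Any other result is ambiguous because capture fades, so compare the waveforms in separate, freshly loaded pigs.

Rats usually pace for only seconds. About two minutes is possible in pigs, on thin evidence, and an uncooled coil can overheat by then. Unless the separate comparison favors idling, switch fully off between pulses and accept losing some iron.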